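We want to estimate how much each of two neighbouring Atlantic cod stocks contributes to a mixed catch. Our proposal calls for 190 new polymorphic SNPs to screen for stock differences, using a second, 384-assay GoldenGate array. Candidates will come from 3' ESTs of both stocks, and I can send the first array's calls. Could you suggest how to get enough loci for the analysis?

Your target is only just within reach, so sort contigs by those earlier calls. Untried and failed contigs yield markers from about half of assays, or roughly 190 here. Previously monomorphic contigs yield about a third, for reasons still unsettled, so mixing them in freely would probably leave your stock analysis short.

Require four or more reads and a minor allele frequency above 25%. Fill the array from untried and failed contigs with equal priority, taking a different SNP after each failure, and give monomorphic contigs only the leftover slots.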